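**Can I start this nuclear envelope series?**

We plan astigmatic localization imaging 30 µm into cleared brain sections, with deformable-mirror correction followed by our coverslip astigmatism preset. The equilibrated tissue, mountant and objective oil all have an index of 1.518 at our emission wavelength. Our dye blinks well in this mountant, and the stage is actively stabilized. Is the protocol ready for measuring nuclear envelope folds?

**Best answer**

Clearing media often raise doubts about blinking, but you already know that your dye works.

Carrying a surface calibration deep into tissue does resemble a known trap. An index mismatch, even glycerol against oil, builds up spherical aberration whose higher orders survive correction and weaken ellipticity. Then z is compressed unless astigmatism is increased with depth, by amounts simulated to hold the calibration curve steady.

That requires a mismatch, however. The path error is depth multiplied by a term that vanishes when sample and immersion indices are equal, as yours are. Go ahead as written: optimize the mirror, add the usual preset, and assign z from your coverslip curve.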